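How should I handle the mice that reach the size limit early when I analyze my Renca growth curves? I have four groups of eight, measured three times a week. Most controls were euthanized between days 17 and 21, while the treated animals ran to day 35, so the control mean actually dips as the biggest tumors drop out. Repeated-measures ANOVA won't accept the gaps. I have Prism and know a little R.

Fit a linear mixed model to log tumor volume, using every measurement up to each mouse's euthanasia. It accepts unequal follow-up, and because removal depended on sizes you recorded, it handles this dropout reasonably well. Don't carry the last value forward or exclude those mice, since both understate control growth.

In R, make one row per mouse per measurement, with day numeric and group a factor. Load lmerTest and emmeans, then run fit <- lmer(log(volume) ~ group * day + (day | mouse), data = d). Follow with emtrends(fit, pairwise ~ group, var = "day") for Tukey-adjusted comparisons of growth rates. Dividing log(2) by a positive slope gives the doubling time. Start when tumors are reliably measurable, and count days from treatment start.

Check the residuals and individual fits. If treated tumors shrink and regrow, a single slope will mislead, so use ns(day, 3) from the splines package and compare groups on days when controls were still present. For occasional zeros, add a small constant before logging and check that its value doesn't change your conclusion. Report complete regressions separately.

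Prism 8 or later also accepts gaps through its mixed-effects option. Use log volumes with the Geisser-Greenhouse correction, and restrict the analysis to days when all four groups have data. That is adequate for an early difference, but R makes better use of the follow-up to day 35.

As a second analysis, plot time to the size limit by Kaplan-Meier and run log-rank tests, adjusting for your planned comparisons. Reaching the limit is the event, and mice still below it on day 35 are censored.

For the figure, show individual curves in one panel per group, and stop each group's mean when its first mouse is removed. That eliminates the artificial dip.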